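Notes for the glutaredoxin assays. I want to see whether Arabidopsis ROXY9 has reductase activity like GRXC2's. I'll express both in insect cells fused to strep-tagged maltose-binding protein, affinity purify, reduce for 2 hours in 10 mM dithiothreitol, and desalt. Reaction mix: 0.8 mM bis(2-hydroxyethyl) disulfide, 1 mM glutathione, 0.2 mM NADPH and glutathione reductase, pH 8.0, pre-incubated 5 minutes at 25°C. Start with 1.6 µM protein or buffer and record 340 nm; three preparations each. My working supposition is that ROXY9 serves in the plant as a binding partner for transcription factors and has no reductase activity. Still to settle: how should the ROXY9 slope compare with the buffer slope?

Let's trace the electrons behind the 340 nm signal. During pre-incubation, glutathione attacks the disulfide substrate, giving mercaptoethanol and a glutathione mixed disulfide. A second glutathione converts that to glutathione disulfide, which the reductase recycles using NADPH. A glutaredoxin speeds this chemistry, but it also runs unaided at pH 8, so our buffer trace will already slope downward.

What else arrives with ROXY9? Dithiothreitol surviving desalting could reduce some disulfide without using NADPH, but a few micromolar would be minor against 800 µM substrate and soon spent. ROXY9's own cysteines could be oxidized or glutathionylated, but one turnover at 1.6 µM corresponds to only about 0.01 absorbance unit, with no sustained slope.

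We could also carry over an insect glutaredoxin, which matters more because it would act catalytically. Roughly a nanomolar or more might register. However, a small soluble host enzyme has no particular reason to stay on a washed strep-affinity column, so we would not expect it. If a small excess did appear, the tag alone purified identically would be our check.

On your supposition, then, the ROXY9 slope should match the buffer slope within error, with both declining slowly and the difference near zero. GRXC2 should fall much faster, so we should take its earliest rate, and dilute it if it exhausts the NADPH too quickly. We could then report no detectable ROXY9 activity with this substrate, although that alone would not establish its binding role.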